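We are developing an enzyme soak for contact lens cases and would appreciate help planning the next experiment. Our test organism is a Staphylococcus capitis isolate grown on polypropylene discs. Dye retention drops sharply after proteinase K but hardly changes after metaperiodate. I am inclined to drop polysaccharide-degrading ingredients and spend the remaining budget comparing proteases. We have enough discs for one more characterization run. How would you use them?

Use them to find out whether the film also needs the polysaccharide PNAG. In the related S. epidermidis, PNAG-dependent films can be both protease-sensitive and periodate-resistant, probably because periodate does not sever the sugar backbone. You could be discarding a useful target.

1. Give washed discs the PNAG-cleaving enzyme dispersin B at 20 µg/ml for 30 minutes at 30°C. This is the essential treatment.
2. Repeat your two existing treatments in parallel, each with its own buffer control. Include known PNAG-dependent and PNAG-independent films.
3. Stain, subtract sterile-disc blanks, and express removal as 100 × (1 − treated/control).
4. Boil equal cell amounts in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody.

If both enzymes remove film beyond replicate scatter, keep both ingredient classes. If only protease works, your plan is reasonable for this isolate.

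Findings on periodate differ among laboratories and may not transfer to your organism. A positive blot plus dispersin B detachment would show that periodate missed PNAG on your discs.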